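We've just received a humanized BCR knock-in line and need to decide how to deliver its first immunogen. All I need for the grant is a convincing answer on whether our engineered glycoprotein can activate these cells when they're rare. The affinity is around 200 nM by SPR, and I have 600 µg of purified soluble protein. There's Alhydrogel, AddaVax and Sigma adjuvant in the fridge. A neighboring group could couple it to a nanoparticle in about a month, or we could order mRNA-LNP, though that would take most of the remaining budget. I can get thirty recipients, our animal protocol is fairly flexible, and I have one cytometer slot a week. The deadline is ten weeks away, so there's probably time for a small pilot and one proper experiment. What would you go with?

I'd start the nanoparticle coupling now and pilot the soluble protein meanwhile, giving both intraperitoneally with Sigma adjuvant. At 200 nM, soluble protein may recruit rare precursors poorly, and multivalency helps protect against a false negative. Route matters too, since a soluble trimer in Sigma can prime intraperitoneally yet look inactive intramuscularly, possibly through loss of structure. Yours may differ, so if intramuscular delivery matters, move three recipients into the pilot to test it.

1. This week, hand over 300 µg for coupling. Confirm that your probe binds naive knock-in cells and that donors and recipients are compatible and congenically distinct.
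2. In weeks 2 to 4, pilot with nine recipients. Use three to measure engraftment, then immunize three each at roughly one precursor per 10,000 and per 100,000 B cells. Give 10 µg of soluble protein in 100 µl PBS, mixed with 100 µl adjuvant for at least 25 minutes. Harvest spleens on day 8.
3. In week 5, check the particles for aggregation and epitope binding.
4. In week 6, set up 21 recipients at one per 100,000, or one per million if the pilot was strong. A day later, give seven each particle, soluble protein or bare particle, all adjuvanted, intraperitoneally. Match the glycoprotein at 5 to 10 µg.
5. Harvest spleens around day 10, timed to your cytometer slot, and count donor-derived, antigen-binding germinal center cells.

If coupling fails, give soluble protein in escalating doses over 12 days and harvest a week later. I'd skip mRNA, since an untested construct could consume both your budget and your spare time.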